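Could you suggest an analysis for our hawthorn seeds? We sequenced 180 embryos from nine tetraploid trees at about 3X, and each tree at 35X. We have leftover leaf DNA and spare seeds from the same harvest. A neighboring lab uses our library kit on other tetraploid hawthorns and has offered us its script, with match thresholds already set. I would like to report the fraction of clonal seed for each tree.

Use that leftover DNA first. Make one to three libraries per tree and sequence them at 3X, processed like the embryos, with known clonal and sexual controls. Some genotypes mismatch their own DNA enough to make clones look outcrossed. Sharing a kit and ploidy with your neighbors does not rule this out.

Keep confident biallelic SNPs with at least 10–12 reads, one per kilobase. Score percentage match to the deep maternal genotype separately at homozygous and heterozygous sites, requiring 50 of each.

Plot the replicates by tree. Pool trees that agree, and model any low group separately. Set cutoffs by fifth-percentile quantile regression, testing coverage and control type. Where a group lacks known clones, lower its heterozygous cutoff by the fifth-percentile gap between ordinary replicates and known clones.

Passing both cutoffs suggests a clone, and failing both suggests outcrossing. Heterozygous failure alone suggests selfing, while homozygous failure alone suggests an outcrossed unreduced egg or a similar father. Check unusual trees by flow cytometry on your spare seeds before reporting fractions.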